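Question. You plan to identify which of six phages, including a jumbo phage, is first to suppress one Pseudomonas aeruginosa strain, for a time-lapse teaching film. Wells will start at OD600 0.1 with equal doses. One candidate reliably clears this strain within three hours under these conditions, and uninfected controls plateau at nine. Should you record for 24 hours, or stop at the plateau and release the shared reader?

Model answer. Stopping at the plateau imposes a deadline on candidates of differing pace, and such deadlines make the slow indistinguishable from the inactive. This damages host range screens, where certain jumbo phages lyse only after the control stops growing, and so need a fixed 0–24 hour integral with speed reported separately.

For that error to change a decision, however, a late responder must be a possible choice. Here only the earliest is wanted, and one candidate already acts within three hours. The jumbo phage might well lyse at hour fourteen, but it would still have lost.

Stop at the plateau. Read every 15 minutes, and select the phage whose cumulative curve area first falls below 0.8 of the control's.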